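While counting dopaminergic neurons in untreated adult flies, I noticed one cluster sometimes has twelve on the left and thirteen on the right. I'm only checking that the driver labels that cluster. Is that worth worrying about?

No, a one-cell difference between sides is nothing to worry about. Dopaminergic clusters often vary slightly in number, even within one brain, and a faint cell or two overlapping cell bodies can easily shift a count by one.

If the labeled cells are in the expected position across several brains, and are tyrosine hydroxylase positive if you have co-stained, the driver labels your cluster. Note twelve to thirteen cells per hemisphere and carry on.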